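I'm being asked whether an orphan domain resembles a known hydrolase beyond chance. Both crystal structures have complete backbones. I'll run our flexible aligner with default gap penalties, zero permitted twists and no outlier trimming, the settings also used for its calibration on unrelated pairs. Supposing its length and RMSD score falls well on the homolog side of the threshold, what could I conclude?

Missing loops would be the usual concern, but neither chain has any breaks.

I would be trusting an error reported by software designed to reshape what it compares. That can make false matches convincing: unrelated proteins share small fragments, and moving these separately hides their different arrangements. It is why flexible matches normally need rescoring with one rigid fit.

For that to happen, though, at least two fragments must move independently. With zero twists there is only one transformation, so the reported RMSD is already rigid, as is the calibration.

I could conclude that the overall resemblance is real and makes the orphan a candidate homolog, though a shared fold alone doesn't prove ancestry. I'll use the score as reported.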